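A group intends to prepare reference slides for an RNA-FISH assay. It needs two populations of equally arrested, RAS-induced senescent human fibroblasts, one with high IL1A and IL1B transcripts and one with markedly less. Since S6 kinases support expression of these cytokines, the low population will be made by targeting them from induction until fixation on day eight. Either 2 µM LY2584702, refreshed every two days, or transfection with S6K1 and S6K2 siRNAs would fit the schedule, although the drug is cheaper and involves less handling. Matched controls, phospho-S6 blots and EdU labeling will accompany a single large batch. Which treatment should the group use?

A phospho-S6 blot registers phosphorylation of one kinase substrate, and EdU registers DNA synthesis. Together they can show that the treatment reached its target and that both populations stopped dividing. The slides, however, need a large difference in IL1A and IL1B transcripts, which neither measurement reports. Getting from one to the other requires that suppressing S6 kinase activity lower those RNAs markedly in these cells through day eight.

Saying that S6 kinases support cytokine expression does not establish that step for either treatment. The siRNAs remove the proteins, whereas LY2584702 inhibits catalysis and leaves them present. The drug is also principally an S6K1 inhibitor, so residual S6K2 activity might sustain expression despite a much weaker phospho-S6 band. And because this pathway regulates translation, an effect on cytokine production need not bring an equal fall in RNA. The risk is a batch with convincing blots and two populations that look alike by FISH.

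Choosing siRNA outright would not remove the uncertainty, since knockdown can fade over eight days, uneven transfection can leave bright cells, and transfection itself can provoke inflammatory signaling. Other concerns are already covered. Refreshing the drug every two days limits loss of exposure, matched controls account for vehicle and handling, and EdU would expose escape from arrest. It is the transcript difference that would remain unknown until the whole batch had been spent, and a small trial costs much less than repeating that batch.

The group should first run both treatments and their controls in a few wells on the full eight-day schedule, measuring IL1A and IL1B by RT-qPCR alongside the planned EdU labeling. If the drug lowers both transcripts markedly with arrest intact, use it for its lower cost and easier handling. If only the siRNAs do so, use them. If neither does, hold the large batch, because the low population will need a different target.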